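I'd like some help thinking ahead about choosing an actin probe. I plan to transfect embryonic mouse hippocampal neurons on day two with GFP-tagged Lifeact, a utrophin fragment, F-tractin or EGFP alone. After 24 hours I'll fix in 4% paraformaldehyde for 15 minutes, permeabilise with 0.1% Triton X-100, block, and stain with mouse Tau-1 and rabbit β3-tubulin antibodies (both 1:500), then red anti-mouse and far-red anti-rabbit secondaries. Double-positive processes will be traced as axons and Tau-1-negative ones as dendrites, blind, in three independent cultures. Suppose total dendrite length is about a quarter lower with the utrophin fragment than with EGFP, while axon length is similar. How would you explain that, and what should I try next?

Let's follow a dendrite from the living neuron to our final number. It grows for a day with the probe present, then is fixed, permeabilised, stained, classified and traced. Where could a quarter of its length go?

It could first become invisible. EGFP fills the cytoplasm, whereas utrophin concentrates on actin filaments, so green outlines would not be comparable. But we fix before adding Triton, which preserves the microtubule-containing shafts, and trace using antibody staining. We leave behind actin-only tips and filopodia in every group, and these are unlikely to account for a quarter of dendritic length.

It could next move into the axon column. Tau-1 recognises a dephosphorylated tau epitope, and its segregation is incomplete in young neurons. By day three, though, most hippocampal neurons have one clearly longer, Tau-1-enriched process. To create our result, utrophin would have to make about one minor process per cell appear axonal. A long axon could hide that extra length, but we would see extra axons per cell in the existing images. Nothing here suggests such a selective staining change, so this is an unlikely explanation.

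That leaves length that never grew or that retracted. The utrophin fragment binds filamentous actin and, when strongly expressed, can stabilise it and compete with other binding proteins. Young dendrites need actin turnover to extend and branch, while an already established axon may be less sensitive over 24 hours.

Our likeliest reading is therefore a real, probe-induced reduction in dendritic growth. Next we should split the total into primary dendrite number, branching and mean length, and plot these against GFP intensity within each construct. We can then lower utrophin expression with a weaker promoter and see whether growth recovers. For routine imaging, we should choose whichever of Lifeact or F-tractin matches EGFP morphology, at the lowest usable expression.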